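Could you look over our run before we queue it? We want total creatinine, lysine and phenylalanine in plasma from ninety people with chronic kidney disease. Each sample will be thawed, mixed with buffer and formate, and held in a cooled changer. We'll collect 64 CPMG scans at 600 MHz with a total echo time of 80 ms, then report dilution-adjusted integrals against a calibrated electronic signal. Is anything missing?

I paused at the step where an area recorded after a relaxation filter becomes a total concentration. That assumes the analyte passes through the filter essentially intact. A small molecule that keeps attaching to something large takes on some of its partner's rapid decay, and part of its signal is gone before recording begins.

Your plasma proteins will do this to all three compounds. Lysine may read as much as half low, and creatinine can need multiplying by anything from roughly 1.2 to 1.8 in kidney patients. You would underestimate concentrations and mistake some differences in binding for differences in metabolism.

You can keep the acquisition, because the same fast exchange broadens each peak in step with its loss. Add well-shimmed, protein-free standards with formate, using your buffer, temperature and apodization. Deconvolve one resolved line per metabolite in every spectrum, inspect the fits, and take full widths at half maximum. Work out sample width minus standard width for both the metabolite and formate. Subtract the formate difference, which is due to shimming, from the metabolite difference. Then multiply the visible concentration by 1 + 0.567 × that result in Hz, patient by patient. Don't apply a T₂ correction as well, since that counts the loss twice. Put a certified reference plasma in the queue, and look for corrected values within about 10% of its certificate.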